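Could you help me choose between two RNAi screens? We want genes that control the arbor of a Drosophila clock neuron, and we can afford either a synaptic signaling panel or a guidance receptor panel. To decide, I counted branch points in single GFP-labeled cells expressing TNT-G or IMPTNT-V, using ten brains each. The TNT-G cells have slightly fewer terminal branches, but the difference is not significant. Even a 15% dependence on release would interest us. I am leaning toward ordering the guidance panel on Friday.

Hold the order for one more round of crosses. Your choice assumes that IMPTNT-V cells have normal arbors, yet that construct can change branching slightly and may keep some toxin activity. If it moves the arbor in the same direction as TNT-G, you could discard the right screen. For example, a control that loses 5% of normal branches would make a true 18% loss look like roughly 14%, below your cutoff. Support for this concern is limited to one cell type, so you need a measurement in your own neuron and cannot apply a standard correction.

First, rear GFP-only flies in parallel with both toxin genotypes, keeping the same driver, reporter and background. This addition matters more than enlarging your two existing groups.

Next, score single cells, with separate tallies for terminals and dendrites so that gains in one cannot mask losses in the other. Confirm that differences in labeling intensity are not driving the counts.

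Then estimate three differences per region, each with a confidence interval. TNT-G minus GFP-only is the overall change, which you should hold against your 15% cutoff. IMPTNT-V minus GFP-only is the control's shift. TNT-G minus IMPTNT-V is the extra effect of the active enzyme. Your pilot comparison can stand in for the overall change only if the interval for the control's shift rules out anything big enough to alter your decision.

Finally, choose the panel. If the intervals for the overall change exclude 15% in either direction, the guidance panel is reasonable. If they are too wide to tell, add brains. If TNT-G departs from baseline, with the control unchanged or partway there, test Kir2.1 before buying the synaptic panel, because the toxin might affect growth through vesicle trafficking. If both toxin lines depart equally, residual activity and nonspecific effects both remain open, and Kir2.1 offers an independent test of whether activity matters.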